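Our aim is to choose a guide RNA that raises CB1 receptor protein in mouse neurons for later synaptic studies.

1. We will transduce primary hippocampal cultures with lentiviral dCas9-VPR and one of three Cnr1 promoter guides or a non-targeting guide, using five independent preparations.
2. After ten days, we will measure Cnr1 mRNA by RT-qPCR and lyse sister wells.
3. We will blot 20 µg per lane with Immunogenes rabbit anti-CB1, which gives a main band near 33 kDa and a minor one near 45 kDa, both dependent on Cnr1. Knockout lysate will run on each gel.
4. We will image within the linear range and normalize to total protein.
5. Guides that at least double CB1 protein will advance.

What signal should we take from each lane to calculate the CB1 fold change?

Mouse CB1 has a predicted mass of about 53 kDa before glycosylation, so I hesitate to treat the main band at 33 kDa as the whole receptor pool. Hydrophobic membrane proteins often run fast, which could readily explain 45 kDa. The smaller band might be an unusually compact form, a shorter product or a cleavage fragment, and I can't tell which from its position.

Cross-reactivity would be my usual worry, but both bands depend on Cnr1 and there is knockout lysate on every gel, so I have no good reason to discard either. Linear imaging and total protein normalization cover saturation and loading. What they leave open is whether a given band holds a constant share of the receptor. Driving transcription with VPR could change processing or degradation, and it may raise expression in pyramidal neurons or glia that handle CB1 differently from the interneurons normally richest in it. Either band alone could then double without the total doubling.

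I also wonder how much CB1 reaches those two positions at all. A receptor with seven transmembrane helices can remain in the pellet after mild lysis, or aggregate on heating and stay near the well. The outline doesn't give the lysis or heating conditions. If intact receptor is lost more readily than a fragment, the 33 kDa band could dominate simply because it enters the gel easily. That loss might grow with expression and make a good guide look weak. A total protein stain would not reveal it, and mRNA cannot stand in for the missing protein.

Thorough solubilization without boiling should limit those losses, but I still need to ask which band reports extra expression. If a strong band stays constant, including it only dilutes the response of the other. A minor band could triple and the guide would still fail a twofold rule applied to the sum.

This is a real risk with the Immunogenes antibody, though it took experiments to reveal it and the data are still limited. After Cnr1 activation, the 33 kDa band can remain essentially unchanged while the 45 kDa band increases about two- to fivefold. Not every laboratory finds the same pattern, and I would not assign either band a molecular identity on that basis.

Take two separate measurements from each lane, with the 45 kDa signal as the expected responder. Normalize each to total protein and divide by its own non-targeting value from the same preparation. Use the first blot to check which band increases in cultures with raised mRNA, then fix that readout for the remaining preparations and advance guides that double it, reporting both bands.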